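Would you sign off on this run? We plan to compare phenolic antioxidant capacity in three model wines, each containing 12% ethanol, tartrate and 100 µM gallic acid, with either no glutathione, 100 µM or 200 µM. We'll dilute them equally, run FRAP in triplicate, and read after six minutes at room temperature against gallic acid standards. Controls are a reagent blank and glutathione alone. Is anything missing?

Your controls test an additive in isolation, while your samples present it in company. A low reading in isolation shows only that it does little to the reagent directly. It may still react with whatever the analyte becomes during the assay, and so generate colour that no single-ingredient control reveals.

Here the glutathione control will probably read close to the blank, tempting you to credit any rise to the phenol. You could conclude that glutathione protects or potentiates it, although all three wines contain the same amount.

In FRAP, expect gallic acid mixtures to give about 1.4–1.7 times the summed readings with equimolar thiol, and up to double with twice as much. Some other pairs approach fivefold. The chemistry is unsettled, and counting one or two recycled electrons per thiol usually understates the bias.

Please make two changes before running. Measure the two compounds separately and together in your wine base, at matched final concentrations, since the factors may differ there. Then, for the phenolic figure, add mercury(II) acetate ahead of the FRAP reagent at about 2.5 moles per mole of glutathione. That is 0.25 and 0.5 µmol per mL of undiluted wine for your two supplemented versions. More causes turbidity, and all of it is highly toxic and needs hazardous-waste disposal. I'll sign once mercury is shown not to shift the blank and the masked mixtures agree with gallic acid alone to about 10%.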